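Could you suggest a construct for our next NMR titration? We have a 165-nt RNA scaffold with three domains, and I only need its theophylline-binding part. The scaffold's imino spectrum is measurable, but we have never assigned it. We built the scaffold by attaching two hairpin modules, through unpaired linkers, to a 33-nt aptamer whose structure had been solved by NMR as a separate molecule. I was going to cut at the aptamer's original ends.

Imino signals arise mainly from base-paired G and U residues, so a scaffold of independent modules gives roughly the sum of their spectra. Removing two modules should simply remove their peaks.

Choosing ends is harder when a domain is known only from prediction or probing. Cuts can then release strands that mispair or remove a crucial terminal residue, and you need a 10-nt ladder pursued past failures, followed by single-nucleotide steps. Your aptamer, however, was solved on its own before it entered the scaffold. Its ends are already experimentally established, so use them.

Make exactly that 33-nt RNA, purify the correct length, and refold it according to the original protocol. Record its imino spectrum with and without theophylline under the conditions used for the structure, including any magnesium. Compare the bound spectrum with the existing assignments, and overlay it on the bound scaffold in the same buffer, allowing for small shifts at the terminal pairs. If they agree, begin the titration. You do not need a deletion series.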